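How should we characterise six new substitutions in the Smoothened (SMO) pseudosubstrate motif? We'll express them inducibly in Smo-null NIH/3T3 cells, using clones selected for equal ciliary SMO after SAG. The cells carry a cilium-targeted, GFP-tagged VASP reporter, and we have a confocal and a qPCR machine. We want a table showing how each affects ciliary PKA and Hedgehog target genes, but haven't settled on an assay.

Best answer: Most people would first ask whether the mutants reach the cilium, which your clone selection already settles.

Notice instead that your table asks two questions of each protein. Events drawn in sequence on a pathway diagram invite a single assay, but a mutation can abolish one readout and spare the other. With qPCR alone you could overstate the loss of PKA suppression, and with imaging alone you could pass an inactive mutant as functional.

W622A/R632A/R633A shows the danger, since it can lower reporter phosphorylation without inducing Gli1. The cause is unknown and not every lab sees the same thing, so test the relationship in your own clones.

Run each beside null, wild-type and A635S cells. That last mutation is meant to make the pseudosubstrate phosphorylatable, and it weakens suppression, though not necessarily to the null level. Give 100 nM SAG for 24 hours and harvest one set for Gli1 mRNA. Give the other forskolin for 15 minutes, starting at 100 nM and titrating to an intermediate response, then measure phospho-VASP relative to GFP. Fill each column only from its own assay, even where they disagree.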